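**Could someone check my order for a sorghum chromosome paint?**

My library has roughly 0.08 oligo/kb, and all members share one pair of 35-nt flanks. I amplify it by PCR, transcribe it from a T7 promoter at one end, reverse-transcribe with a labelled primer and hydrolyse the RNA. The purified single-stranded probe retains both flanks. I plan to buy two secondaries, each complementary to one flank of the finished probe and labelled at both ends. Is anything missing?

**Best answer**

Nothing is missing, so go ahead and order those two.

The number of secondaries depends on how many different flanks end up on the chromosome. When people hybridize a double-stranded PCR product directly, both strands bind and expose four sites, namely the two flanks and their reverse complements. They need four secondaries, denatured with the probe, to cover them all.

Your reverse transcription makes just one strand. Every probe molecule presents the same two flanks, and your order covers both. With one dye from the primer and two from each secondary, you already reach the ceiling of five dyes per strand. The opposite pair would have no probe flanks to bind and could only tie up your useful secondaries.

Match the secondaries' fluorophore to the primer's, and leave the 2 nt next to the genomic segment uncovered to make room for the dye. Then hybridize and wash as you normally would. Judge the paint on the arm with the fewest oligos, and titrate if the background is high.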